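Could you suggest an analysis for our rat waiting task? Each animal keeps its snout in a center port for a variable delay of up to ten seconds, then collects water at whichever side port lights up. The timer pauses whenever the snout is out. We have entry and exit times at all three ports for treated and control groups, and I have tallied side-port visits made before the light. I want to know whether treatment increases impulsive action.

Add a second main outcome from your center-port records. Rats often pull out, abandon the response and return. These premature initiations cost little effort and are several times as common as early side-port visits, so your tally could miss a treatment effect.

With group labels hidden, inspect withdrawal durations and set cutoffs for sensor flicker and prolonged disengagement. Check them against video if you can, because harsh filtering removes real events. Then score each quick return without a side-port visit as an initiation, and each side-port entry before the light as a false alarm.

Exclude any correction trials and divide each rat's two counts by its trial count, allowing several events per trial. Plot both rates against scheduled delay. Fix a short versus long boundary before comparing groups, since easy trials can dilute a difference. Test treatment, hold length and their interaction, accounting for sex and repeated measures, and check for influential animals.

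Report both outcomes. Initiations are not guaranteed to be more sensitive, and separating them from hyperactivity requires an independent activity measure.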